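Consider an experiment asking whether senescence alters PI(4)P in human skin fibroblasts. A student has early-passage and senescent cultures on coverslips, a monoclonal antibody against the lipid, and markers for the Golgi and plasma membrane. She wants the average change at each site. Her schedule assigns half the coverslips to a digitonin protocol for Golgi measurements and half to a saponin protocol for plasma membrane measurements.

Her schedule is sound. Dividing samples sacrifices information unnecessarily when the stain is purified SNAP-P4C, since warm paraformaldehyde and glutaraldehyde fixation followed by ice-cold 0.5% saponin lets that probe label surface, Golgi and endosomal pools at once. She is using an antibody, for which each detergent reveals one of her two pools and largely misses the other. She should proceed with both protocols, measure background-subtracted intensity within the appropriate marker mask, and compare senescent with early-passage cells within each protocol. Each site then has its own population-level result.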